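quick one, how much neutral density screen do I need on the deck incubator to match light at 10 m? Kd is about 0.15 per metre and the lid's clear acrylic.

You need screen that passes about 24% of the light, which is roughly a 0.6 neutral density filter (two stops). Light at 10 m is exp(-0.15 × 10), or 22% of that just below the surface, and clear acrylic passes about 92%. I've ignored surface reflection, since the sea and the water in your incubator lose a similar few percent.

Use one sheet of 0.6 ND lighting gel, or two to three layers of black window screen, which typically passes 50 to 65% per layer. Mesh holds up better on deck, while gel is more uniform but can fade. Cover the sides too if they're clear, and tie everything down well.

Check the result with a PAR sensor at bottle position, with the incubator filled and the lid on, against a reading in open sun. Anything from 20 to 25% is fine, as an error of just 0.02 in Kd shifts the target about that much. Keep the incubator clear of the ship's shadow and deck lights, with seawater flowing to hold the temperature.

If colour matters, as it does for pigment or photophysiology work, use a blue or blue-green gel for part of the shading and measure again.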